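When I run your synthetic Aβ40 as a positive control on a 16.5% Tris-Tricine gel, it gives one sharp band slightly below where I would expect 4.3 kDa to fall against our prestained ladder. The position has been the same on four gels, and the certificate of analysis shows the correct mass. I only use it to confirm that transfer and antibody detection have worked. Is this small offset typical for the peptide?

Yes, a small offset like that is typical. Peptides this short don't bind SDS or migrate strictly in proportion to their mass, and prestained markers are only approximate at the bottom of a gel because the attached dye changes their mobility. A single sharp band in the same position on four gels, with the correct mass on the certificate, is what you'd expect from intact Aβ40 monomer.

You can keep using it as your transfer and detection control. Save an image as your reference for its position, and store the peptide in single-use aliquots in low-bind tubes at −80 °C to keep the signal consistent.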